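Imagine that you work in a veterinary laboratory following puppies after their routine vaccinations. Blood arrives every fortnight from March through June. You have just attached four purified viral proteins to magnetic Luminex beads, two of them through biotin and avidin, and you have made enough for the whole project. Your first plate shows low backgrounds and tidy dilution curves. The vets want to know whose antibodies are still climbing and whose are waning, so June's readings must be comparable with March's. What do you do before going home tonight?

A coated bead keeps only as well as the protein on it. Over weeks in a refrigerator, fragile antigens, especially biotinylated ones, can yield stronger or weaker signals. A puppy could seem to gain one antibody and lose another, and rescaling the whole plate cannot undo that.

So tonight you freeze the blocked beads at −80°C, in the dark, with one tube per region per run, plus spares. They generally survive one thaw in their usual buffer without glycerol. Budget 500 beads per well plus a quarter extra, which makes 60,000 per tube for a full plate. Once a tube is thawed, it never goes back.

Hold one set at 4°C, and tomorrow titrate positive serum in triplicate on chilled and thawed beads. You want matching curves, with a coefficient of variation generally below 10%. An antigen that fails needs small, fresh couplings.

Six months frozen is only a rule of thumb, so plot freshly thawed control serum for every antigen on every plate, watching both directions.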